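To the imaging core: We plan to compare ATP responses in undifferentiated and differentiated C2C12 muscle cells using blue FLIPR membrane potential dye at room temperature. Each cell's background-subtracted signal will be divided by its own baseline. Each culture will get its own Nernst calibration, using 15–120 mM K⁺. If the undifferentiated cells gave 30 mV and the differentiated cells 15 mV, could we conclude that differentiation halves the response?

Most people would first ask whether bigger cells are simply brighter, but dividing by baseline takes care of that. Our concern is that one theoretical relationship is being imposed on two groups that may not obey it equally. Any departure then lands in the fitted values and passes for a result. In research on visual memory, for instance, dictating how many locations attract people's recollections of a dot can put the fitted locations in the wrong places.

You are dictating that K⁺ governs the voltage in both cultures, with only the dye's sensitivity free. Differentiation changes channel expression. If the undifferentiated cells move half as far as Nernst predicts, their fitted sensitivity halves and their calculated ATP response doubles. Two identical 15 mV responses would give exactly your result. We don't know that this happens in your cultures, but the conclusion would be premature.

This calibration can agree with voltage clamp to about 10%, provided K⁺ dominates, and even HEK cells can fail that condition. Please regress ln(F/F0) on ln K⁺ separately for each culture, with intercepts, and send us the slopes. Each estimates the magnitude of the dye's apparent charge, which should be near 0.7 on the limited evidence available. Values from 1 upward suggest underestimated changes. If either falls well below 0.6, suspect overestimation, and verify that culture's calibration by perforated-patch clamp with simultaneous imaging before comparing millivolts.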